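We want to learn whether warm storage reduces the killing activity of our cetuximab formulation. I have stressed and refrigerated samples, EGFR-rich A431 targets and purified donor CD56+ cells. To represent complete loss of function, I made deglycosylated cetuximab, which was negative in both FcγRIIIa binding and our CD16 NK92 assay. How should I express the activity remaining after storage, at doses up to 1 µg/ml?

Most people would scale the results from deglycosylated antibody at zero to refrigerated antibody at 100%. However, donor cells are much more sensitive than NK92 cells, and that supposed zero may kill. Deglycosylated trastuzumab can reach about two-fifths of parental lysis at 1 µg/ml, with a roughly 200-fold shift; cetuximab needs its own measurement. Run all three materials at identical dilutions within each donor, subtract antibody-free killing by the effectors, and compare stressed and refrigerated log EC50 values. Treat the deglycosylated sample as weakened antibody wherever it exceeds that baseline.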